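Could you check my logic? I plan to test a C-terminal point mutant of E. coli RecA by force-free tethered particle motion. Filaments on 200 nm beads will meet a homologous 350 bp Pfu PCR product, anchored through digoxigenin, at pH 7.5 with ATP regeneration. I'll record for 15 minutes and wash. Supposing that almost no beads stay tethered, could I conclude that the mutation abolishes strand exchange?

You would be reading meaning into an absence, using a substrate that is paired right to its ends. A reaction that has to break into a closed structure can fail at entry, probably for want of an easy foothold, however competent the catalyst is at later steps. Working and broken catalysts then look alike.

Your closed structure is the blunt PCR product. In this assay at pH 7.5, even wild-type RecA gives almost no exchange on short, fully duplex targets. An empty field could therefore lead you to call a healthy mutant dead.

Give the anchored strand 35–40 single-stranded nucleotides at each end, complementary to the invading strand. For example, anneal a 350-nucleotide anchored strand to a 274-nucleotide outgoing strand that covers its middle. Gel-purify the hybrid, since bare anchored strands could catch beads without exchange. Wild-type protein should then turn about 10–20% of encounters into wash-resistant tethers, against about 1% without RecA.

Run both of those controls beside the mutant. If wild type works and the mutant stays at background, you have evidence of a defect. If the mutant does form tethers, move the bead to the outgoing strand and look for release before calling it exchange.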